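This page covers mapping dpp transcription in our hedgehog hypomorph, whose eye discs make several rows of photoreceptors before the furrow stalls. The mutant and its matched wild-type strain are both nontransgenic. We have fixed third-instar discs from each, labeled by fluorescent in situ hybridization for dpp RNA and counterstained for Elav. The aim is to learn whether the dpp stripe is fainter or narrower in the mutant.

The ordinary comparison of mutant and wild type is appropriate. A hypomorph needs additional controls when a reporter is crossed into it, since that chromosome may aggravate the defect while leaving healthy flies unaffected. Here a probe detects native RNA in fixed tissue, so the readout has added nothing to the living animal.

1. Use discs matched for stage, rearing temperature and hybridization batch, because each can alter the signal.

2. Image at constant, unsaturated settings, and include a negative-control probe to estimate background.

3. Record furrow presence, eye field area and the fraction of the field expressing Elav, so that severity is scored independently of dpp.

4. Take background-subtracted intensity profiles across the Elav front, and compare peak height and width using one disc per larva. Aligning on that front allows for furrows that have traveled different distances.

5. Report any difference as a change in dpp RNA. A claim about the response to Dpp also requires phospho-Mad staining.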